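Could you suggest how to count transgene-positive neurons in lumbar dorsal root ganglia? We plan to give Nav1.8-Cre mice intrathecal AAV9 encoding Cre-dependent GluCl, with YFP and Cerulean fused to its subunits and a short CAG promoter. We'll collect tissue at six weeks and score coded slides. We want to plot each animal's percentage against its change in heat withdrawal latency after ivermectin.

Most people would worry that knowing the behaviour could sway the scorer, but your coded slides take care of that.

I'd think harder about how much there will be to see in each cell. Wherever a label barely rises above background, small differences in staining move many objects across the cutoff. The count becomes noisy as well as incomplete, and its relationship with anything else weakens.

Your fluorophores are attached to a channel, and probably build up less than free GFP would. Even if they're visible in culture, they can be too dim after intrathecal delivery to score with antibodies. Nobody can give you the size of the shortfall, but you could wrongly conclude that silencing has little to do with coverage.

Count by amplified in situ hybridisation for the tag mRNA. Order a matching eGFP probe and control probes before culling, and cut fixed cryosections under RNase-free conditions. Using constant imaging settings, measure 300 or more neurons per mouse, accepting those more than two standard deviations above the mean negative-probe background. Include Cre-negative mice injected with the same viruses, because uninjected tissue can't reveal leak.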